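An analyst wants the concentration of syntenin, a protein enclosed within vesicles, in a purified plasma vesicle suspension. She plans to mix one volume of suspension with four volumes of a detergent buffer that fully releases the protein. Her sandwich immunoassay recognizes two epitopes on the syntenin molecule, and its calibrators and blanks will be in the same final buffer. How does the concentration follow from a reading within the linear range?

Each released molecule carries both epitopes, so the reading is S = B + kC, where B is the blank, k the calibration slope and C the lysate concentration. Matched buffer lets the calibrators supply B and k.

Detergent becomes misleading when signal depends on two surface proteins sharing a particle and lysis is expected to abolish it, since Tween-20 can raise that signal instead. Here the target is internal cargo, and lysis simply makes it accessible. She should lyse as planned, correct for the fivefold dilution and report 5 × (S − B)/k.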